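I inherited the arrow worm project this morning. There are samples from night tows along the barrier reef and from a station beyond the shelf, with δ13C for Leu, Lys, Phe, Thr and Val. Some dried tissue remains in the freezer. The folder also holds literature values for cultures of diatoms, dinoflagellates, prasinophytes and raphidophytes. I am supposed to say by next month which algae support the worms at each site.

A quick match on shared columns could give me diatom and prasinophyte labels that mean almost nothing. My sheet lacks Ile, and without it those cultures overlap. Had Lys been missing, all four groups should still separate. Worse, reef plankton can look like diatoms and offshore plankton like prasinophytes, so I might report identical feeding where it really differs.

First, I will ask whether Ile can be recovered from the chromatograms or the frozen tissue. That would help more than anything else.

Second, I will centre every culture and worm by subtracting its own panel mean from each δ13C value, using identical amino acids throughout. The results sum to zero, so I can drop one column afterwards. That loses nothing, unlike never measuring it.

Third, I will fit linear discriminant models to the cultures with six amino acids and with my five, recentring each time. I will compare leave-one-out confusion matrices pair by pair. Overall accuracy could conceal the merger, and Ile can be vital without leading the first axis. The overlap is known from one library, with no error rate, so I need my own figure.

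Fourth, if the pair merges and Ile is unavailable, I will pool them. Since pooling may remove the site contrast, I will address that by comparing centred amino acids directly. Higher Phe and lower Thr and Lys are plausible on the reef, while Leu and Val are unreliable guides.

Fifth, if the real question is where the worms fed, I can train on animals of known habitat and add Phe and Lys δ15N. Nitrogen alone would be ambiguous, since both reef and deep values run high.

Finally, I will check each worm's distance from the culture clusters. Cyanobacteria are absent, and the classifier assigns everything regardless. My report will describe resemblance and make no claims about diet proportions.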